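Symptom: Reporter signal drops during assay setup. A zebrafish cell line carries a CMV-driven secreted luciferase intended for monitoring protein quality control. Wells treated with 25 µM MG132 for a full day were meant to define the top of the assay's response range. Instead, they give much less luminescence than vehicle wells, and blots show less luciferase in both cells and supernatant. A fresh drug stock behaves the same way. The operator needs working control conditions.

Possible cause: The cells have less reporter mRNA. Cellular protein approximates translation rate × mRNA / (degradation + secretion rate constants). When secretion dominates, blocking degradation gains little, whereas losing transcript reduces protein everywhere. Extended, high-dose MG132 can lower both pools severalfold despite a constitutive promoter.

Diagnosis: Quantify reporter mRNA in every condition as 2^(−ΔΔCt). Treat with DNase and include controls without reverse transcriptase, because construct DNA amplifies too. Confirm that reference genes are stable at equal RNA input. Also check viability and blot the insoluble pellet. If mRNA and protein both fell, these wells cannot serve as a degradation control.

Remedy: Try 1–10 µM for 2–8 hours against matched vehicle. Keep the gentlest condition that builds up polyubiquitin without reducing transcript or viability. If the secreted signal is faint, improve detection before lengthening treatment. Confirm that the reporter is a proteasome substrate with a short chase, repeated with epoxomicin.

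Limits: These precautions are not a validated fix. The evidence is thin, and MG132 increases CMV-driven expression in some cells, so establish the direction in this line.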